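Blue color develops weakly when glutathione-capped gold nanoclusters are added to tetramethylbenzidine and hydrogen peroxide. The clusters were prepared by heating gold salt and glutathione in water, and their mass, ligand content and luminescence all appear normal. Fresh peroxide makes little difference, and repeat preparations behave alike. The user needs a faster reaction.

The likely cause is acidic growth. Left alone, the synthesis mixture is around pH 2, whereas clusters formed at pH 10 are some 30 times more active. Mass and ligand measurements miss this difference.

Remake the batch, adding seven equivalents of NaOH per gold and confirming pH 10 before heating at 70 °C for 24 hours. Keep the color reaction near pH 3, because neutral buffer suppresses it. The size of the gain is not widely confirmed, so compare blank-corrected initial slopes at 652 nm for old and new material at matched gold concentration.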